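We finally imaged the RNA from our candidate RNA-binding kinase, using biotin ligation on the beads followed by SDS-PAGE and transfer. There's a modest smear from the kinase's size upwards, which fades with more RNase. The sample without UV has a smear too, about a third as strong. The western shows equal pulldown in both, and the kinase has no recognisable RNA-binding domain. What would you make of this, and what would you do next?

I'd call this suggestive, but not yet evidence that the kinase binds RNA directly. Equal pulldown makes the threefold UV dependence meaningful, but I'd want roughly fivefold or more, as a guide. Even good binders can show a faint no-UV smear, so yours needn't mean the UV signal is spurious. The missing domain matters less, since plenty of proteins bind RNA without one.

Check the membrane first. Nylon, often supplied with biotin detection kits, retains free RNA, and some nitrocellulose products hold enough to blur a modest signal like yours. Split your UV and no-UV eluates between your current membrane and a different nitrocellulose used for CLIP, including some labelled protein-free RNA. Compare the same region at one unsaturated exposure, subtracting local background. If the no-UV smear falls while the UV-dependent signal stays, you have a much cleaner result. If it persists, add two 1 M NaCl washes after ligation to remove RNA carried on the beads.

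The main biological alternative is a co-purifying RNA-binding protein, which would also give a UV-dependent, RNase-sensitive smear. Run an RNase I series, say 4, 40 and 400 units per ml of lysate for five minutes at 37 °C. The signal should tighten to just above the kinase, whereas a band elsewhere points to a partner. Fading alone is inconclusive, because free RNA fades too and very short fragments label poorly. Include IgG, a known binder such as PTBP1, and a no-ligase sample to reveal endogenous biotinylated proteins.

The most decisive test is to purify tagged kinase under denaturing conditions, for example using a His tag in 8 M urea, alongside untagged cells. Signal that survives and shifts with a larger tag is strong evidence of direct contact. Knockout cells are useful for excluding antibody cross-reactivity, but would lose a partner's signal too.

If those hold up, make duplicate eCLIP libraries with size-matched inputs and look for reproducible enrichment, since abundant proteins can crosslink incidentally. If the signal is clean but faint, double the cells or try 4-thiouridine with 365 nm irradiation. If it vanishes under denaturing conditions, look for the partner by mass spectrometry.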